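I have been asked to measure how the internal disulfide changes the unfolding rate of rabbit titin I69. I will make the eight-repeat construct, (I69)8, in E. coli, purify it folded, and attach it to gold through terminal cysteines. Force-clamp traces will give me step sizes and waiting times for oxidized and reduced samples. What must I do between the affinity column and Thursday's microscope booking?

The cysteines I need to join are buried inside a folded domain. Peroxide alone makes few disulfides in these titin constructs, even given three days, so my usual treatment would leave me comparing two mostly reduced samples.

I'll add copper from the outset: 1 mM CuCl₂ with 0.3% hydrogen peroxide overnight, in buffer free of reductants and chelators. I69 oxidizes more readily than the I65–I70 fragment, and 4 °C gives almost complete conversion.

Gold attachment needs free terminal thiols, so next morning I'll give it 20 mM TCEP for 30–60 minutes on ice, which the I69 bond survives. Size exclusion comes next. Copper with peroxide can harm protein, so I also need an intact mass and a look for aggregates.

At about 170 pN, held long enough to open reduced domains too, I should see steps near 6 nm for oxidized repeats and 26 nm for reduced ones. Delayed steps near 4 and 17 nm are disulfide rearrangements and stay out of that count.

I'll start the copper incubation on Tuesday evening and use freshly purified protein as Thursday's reduced sample.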